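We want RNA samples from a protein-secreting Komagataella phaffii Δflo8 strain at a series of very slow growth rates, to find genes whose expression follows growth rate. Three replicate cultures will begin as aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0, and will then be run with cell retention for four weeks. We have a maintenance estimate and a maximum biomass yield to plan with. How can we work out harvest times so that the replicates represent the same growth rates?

Start with the glucose balance. Uptake per unit of viable biomass, q, pays for growth and maintenance, so q = μ/Y + m, where Y is the maximum yield. Rearranging gives μ = Y(q − m). As retained biomass rises, q falls towards m, and the growth rate becomes a small difference between two similar numbers. A harvest calendar therefore depends heavily on m.

That value depends on the preceding chemostat. For this strain at 0.025 h⁻¹, 18 days there instead of 12 nearly doubles m during retention, and viability and biomass yield decline. Both cultures would have passed five volume changes, yet samples taken on the same retentostat day need not share a growth rate. Recalculating μ would correct the labels without making the cultures equivalent.

It follows that the RNA schedule must begin before inoculation. Set every chemostat to end at about 12 days, confirm steady state, and switch on time. Plan harvests using a maintenance estimate from that same history, then assign final growth rates from each vessel's own viable biomass curve. Pool the replicates that switched on schedule, and give any delayed culture its own analysis.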